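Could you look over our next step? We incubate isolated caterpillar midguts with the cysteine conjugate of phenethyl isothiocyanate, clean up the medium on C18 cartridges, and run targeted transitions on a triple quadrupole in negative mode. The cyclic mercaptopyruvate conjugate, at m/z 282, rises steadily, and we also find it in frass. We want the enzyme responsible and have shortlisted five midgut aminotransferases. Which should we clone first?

Hold off on cloning. Your product, the 4-hydroxy form, can arise spontaneously during cleanup from a 4-amino analogue that retains the cysteine nitrogen. That precursor would suggest oxidation to an imine followed by ring closure, and your transitions would miss it.

1. Most importantly, inject fresh medium and crude frass extract before any cleanup, alongside conjugate-free controls. Add selected ion monitoring at m/z 281, since the amino form is 0.984 Da lighter. Look for an earlier reversed-phase peak, and confirm it by accurate mass.

2. Reanalyze after each purification step, and reinject the collected early fraction over time. Loss of 281 with growth of 282 reveals conversion.

3. For NMR material, extract freeze-dried frass with pure water, wash with dichloromethane to remove any co-eluting nitrile, go directly to preparative HPLC, and freeze-dry. Expect some conversion anyway. Acid is not established as its cause.

4. Supply conjugate made with [¹³C₃,¹⁵N]cysteine, since carbon labels cannot trace nitrogen. The amino form should gain four daltons and the hydroxy form three. Both then appear at 285, so distinguish them by retention time.

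5. Check whether the amino form co-elutes with your substrate. Its ³⁴S isotopologue shares the substrate's nominal m/z, 283 unlabeled or 287 labeled.

6. Test gut extracts for dependence on oxygen or a keto acid, following both products over time. Retained ¹⁵N favors enzymes that oxidize amino groups, such as L-amino acid oxidases. Return to your shortlist if the amino form is absent even from fresh, short incubations and turnover requires a keto acid.

If you find the precursor, draw it between substrate and hydroxy form, marking oxidation as proposed and conversion as spontaneous, possibly during workup. Report that hydroxy amounts may include converted precursor.

The evidence comes only from sulforaphane in one beetle species, with no enzyme identified, and transamination could run in parallel.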